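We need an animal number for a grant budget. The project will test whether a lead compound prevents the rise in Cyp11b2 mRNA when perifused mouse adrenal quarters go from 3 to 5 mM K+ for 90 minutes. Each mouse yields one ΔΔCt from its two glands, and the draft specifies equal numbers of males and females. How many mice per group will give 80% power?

The number depends on how much induction exists to inhibit. Female fragments roughly double the transcript, giving log2(2) = 1 cycle. Male fragments should give about log2(1) = 0. Complete inhibition therefore produces a difference of d ≈ 1 in females, but d ≈ 0.5 in an even mixture. Since n ≈ 16s²/d², mixing at least quadruples the requirement.

Budget for females, estimating the standard deviation s from a vehicle pilot. Include overnight potassium-deficient feeding, which is standard here but of untested necessity. The male estimate is tentative, so pilot any males separately.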